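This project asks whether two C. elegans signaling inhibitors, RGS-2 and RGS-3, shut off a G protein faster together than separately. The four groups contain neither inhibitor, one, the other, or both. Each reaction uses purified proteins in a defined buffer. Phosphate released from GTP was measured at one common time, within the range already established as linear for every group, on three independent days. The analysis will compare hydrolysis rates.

The standard analysis compares groups at one shared time, which can give the wrong direction in worm avoidance assays. There, food deprivation moves RGS mutants from defective to hypersensitive, the double mutant last, so every strain and wild type must be followed for at least 60 minutes.

Our reactions contain purified proteins, with no feeding state or synapse to produce that switch, and product accumulates linearly. We will therefore use the single time. We will divide blank-corrected phosphate by incubation time and compare the combination with each inhibitor alone, blocking by day.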